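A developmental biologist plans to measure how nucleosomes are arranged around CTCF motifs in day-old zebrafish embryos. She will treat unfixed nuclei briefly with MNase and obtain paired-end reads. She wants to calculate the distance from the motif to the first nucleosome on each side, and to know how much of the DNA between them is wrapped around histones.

Each read pair marks a protected stretch with length L and midpoint x relative to the motif. Let N(x, L) count these stretches. The conventional profile is

P(x) = sum of N(x, L) over L = 130–200 bp.

Reading P as nucleosomes assumes that only nucleosomes contribute. Yet CTCF sites can give central fragments of about 122–137 bp, alongside flanking fragments of about 162–188 bp. Both then enter P, and summing erases the lengths that distinguish them.

The essential step is therefore to plot N(x, L) before summing and look for a cluster near x = 0 that extends into the window. Take your limits from this plot. The quoted sizes are averages from a lone human iPSC line and its neural progenitors, and whether they carry over to fish is an open question.

If there is overlap, start with two sums:

F(x) = sum of N(x, L) over L = 162–188 bp.

C(x) = sum of N(x, L) over L = 122–137 bp.

The separation succeeds if the arrays in F resolve clearly from the peak in C. The innermost flanking peaks of F then give the distances she wants. Because F omits the 147 bp class and could miss fragile nucleosomes, F(0) near zero does not imply an absence of histones.

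To interpret C, she needs H3 ChIP after light and heavier digestion, plus CTCF ChIP in matched embryos. H3 lost on further digestion suggests a fragile nucleosome, whereas CTCF with no H3 argues for a footprint.

Why do such long fragments appear at the motif? That is unsettled. Bound CTCF may shield them, but results vary among laboratories, with support for both fragile nucleosomes and a shorter, H3-free footprint.

She should thus use P if no cluster intrudes. Otherwise she should measure positions from F and leave C unassigned pending ChIP.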